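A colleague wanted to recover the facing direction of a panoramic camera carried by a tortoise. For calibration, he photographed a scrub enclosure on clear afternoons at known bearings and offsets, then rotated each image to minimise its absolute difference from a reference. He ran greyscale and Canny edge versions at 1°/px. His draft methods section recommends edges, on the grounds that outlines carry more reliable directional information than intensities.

The calibration does not yet support that explanation. Canny both finds outlines and blanks uniform sky. The greyscale version had to contend with brilliant sky behind dark shrubs, which probably drew its matches towards close silhouettes that move with the camera's position. Removing that handicap alone can bring pixels level with edges.

He should add a third version. Choose a sky threshold from the intensity histogram, confirm that it excludes pale stones, and zero the selected pixels in reference and test images while retaining every other intensity. After checking that the skyline has become less contrasty, report all three versions by the offset at which 10% of positions are wrong by over 22.5°. Repeat at 0.5, 2 and 4°/px and with other error limits.

If edges fail to beat the new version, the draft should say that sky handling is enough to obtain the improvement.

A shell also rocks, and leaves block lenses. He should test 5° and 10° of pitch and roll, plus obstruction, since edges can withstand blockage yet fail badly under pitch at coarse resolution.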